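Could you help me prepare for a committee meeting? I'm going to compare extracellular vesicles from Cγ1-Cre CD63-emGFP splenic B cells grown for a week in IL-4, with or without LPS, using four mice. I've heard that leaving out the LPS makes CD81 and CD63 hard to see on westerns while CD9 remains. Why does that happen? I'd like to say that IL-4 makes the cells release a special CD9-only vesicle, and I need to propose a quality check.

The stimulus does cause the difference: LPS plus IL-4 gives three strong markers, while IL-4 alone reliably gives just CD9. How it does so is less settled. For CD63, part of the answer is probably that the combination induces your reporter more efficiently. Stimulation might also alter vesicle formation or sorting. Alternatively, IL-4-only cells might release few vesicles, with CD9 visible through a more sensitive antibody or contributed by serum or debris. Leave the special vesicle claim out.

Here is the plan I would present:

1. Incubate both cultures and cell-free medium for seven days with 10% exosome-depleted serum.
2. Pellet the cleared media at 118,000 × g for 70 minutes at 4 °C.
3. Blot 10 µg per sample, non-reduced, for all three markers. Match the blank to the IL-4-only lane by medium volume.
4. Look for CD9 clearly above the blank, which supports its use without excluding debris. A similar band in the blank means it cannot qualify your preparation.

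Propose CD9 plus that blank as your routine IL-4-only check, with no requirement for CD81 or CD63.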